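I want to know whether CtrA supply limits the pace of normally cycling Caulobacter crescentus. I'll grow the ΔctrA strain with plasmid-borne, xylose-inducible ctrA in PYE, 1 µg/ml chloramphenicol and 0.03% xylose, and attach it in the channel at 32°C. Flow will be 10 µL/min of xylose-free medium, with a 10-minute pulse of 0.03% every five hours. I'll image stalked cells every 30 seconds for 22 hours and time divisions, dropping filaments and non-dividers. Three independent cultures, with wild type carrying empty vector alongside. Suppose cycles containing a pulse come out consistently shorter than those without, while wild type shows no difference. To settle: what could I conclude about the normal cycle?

The comparison depends on whether cycles without a pulse represent normal cycles. CtrA is essential, is destroyed each cycle and must be made again. Here its only source is a xylose-dependent promoter, and the cells spend 290 of every 300 minutes without xylose, long enough for roughly three or four normal cycles. Flow removes the inducer left from the culture, and proteolysis soon removes the inherited CtrA.

The unpulsed cycles therefore run on promoter leak and whatever remains from the last pulse. Leak from a multicopy plasmid may support some division, but it would have to match the native promoters' strong, timed output for this baseline to be normal. Slow division, filamentation and stalling are more likely. A pulse would then shorten a cycle by relieving a shortage that the experiment created, whether or not CtrA ever limits wild-type cells.

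The control cannot cancel this effect. Wild type retains its own ctrA, so its flat response shows only that xylose and medium switching do not themselves speed division. Dropping filaments and non-dividers does not restore normality either. It hides the clearest evidence of depletion and selects cells with enough leak, perhaps through higher plasmid copy number, to keep dividing slowly.

The result would show that restoring ctrA expression speeds division in CtrA-deprived cells, but would not establish that supply limits the normal cycle. Absolute times will probably show unpulsed cycles longer than wild type, with pulsed cycles recovering toward it. To address the normal cycle, first find a continuous xylose level that gives wild-type timing and morphology, then pulse above it, or add inducible ctrA to cells that retain the native gene. Cycles becoming shorter than the wild-type period, with filaments and arrests also counted, would support a limiting role.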